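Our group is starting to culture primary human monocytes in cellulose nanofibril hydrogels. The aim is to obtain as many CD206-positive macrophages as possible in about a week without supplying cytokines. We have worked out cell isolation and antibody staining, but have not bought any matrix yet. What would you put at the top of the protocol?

Specify phosphorylated fibrils when you order. A product labeled simply "anionic" is typically carboxylated and may yield only half as many positive cells, while sulfated material does worse, even at comparable stiffness and substitution. Start with 0.5% gel and preserve that concentration as far as possible: stir in 10× PBS at one part to 19, followed by concentrated cells at one part to 20. Read CD206 after six days. Few donors and only one such material underpin this advice, so test your batch alongside donor-matched unstimulated and M-CSF/IL-4 cultures.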